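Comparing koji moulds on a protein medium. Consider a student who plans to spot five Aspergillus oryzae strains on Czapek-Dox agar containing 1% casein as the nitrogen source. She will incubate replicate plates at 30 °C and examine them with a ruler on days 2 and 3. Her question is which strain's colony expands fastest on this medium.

When such plates are used to judge protease, immediate scoring can miss a producer, because A. oryzae grows over its zone of clearing. A week at 4 °C before reading is one workable response in that case. This student, however, is comparing growth, and the colony edge is visible whether or not a halo lies beneath it. Refrigeration would add a week without helping to answer her question. She should measure the colonies directly from the 30 °C incubator on both days and compare the mean increase in diameter for each strain.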